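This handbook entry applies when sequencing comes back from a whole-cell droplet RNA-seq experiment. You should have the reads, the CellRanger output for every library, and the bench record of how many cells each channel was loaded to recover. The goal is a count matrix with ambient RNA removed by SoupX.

1. Compare calls with expected recovery and plot log UMIs, because surplus low-count barcodes can inflate SoupX's estimate severalfold.
2. Given a surplus and a low peak, set `--force-cells` about 20% above expectation to limit them. This margin is provisional.
3. Increase it if the peak disappears, since real cells may be missing.
4. Cut at each library's own trough, because depths differ. Keep groups with distinctive markers, which may be RNA-poor cells.
5. Recluster and estimate contamination at several nearby caps, because stability matters more than the exact number.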